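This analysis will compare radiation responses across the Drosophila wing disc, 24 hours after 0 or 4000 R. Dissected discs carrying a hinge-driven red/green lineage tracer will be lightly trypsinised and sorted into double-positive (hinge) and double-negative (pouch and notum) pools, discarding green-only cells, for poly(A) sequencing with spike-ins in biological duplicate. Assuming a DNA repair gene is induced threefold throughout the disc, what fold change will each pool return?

Each pool's fold change is its expression after irradiation divided by its expression without it. If every cell raises the transcript threefold, a pool returns threefold regardless of its baseline, provided that the same kinds of cells are collected at both doses and normalisation is comparable.

The first concern is that irradiation changes pool membership. A dose of 4000 R kills many pouch cells, whereas the hinge is relatively resistant, and some hinge cells later lose their identity and help rebuild the pouch. Those cells retain the green lineage mark, so they cannot enter the double-negative pool. They are either discarded as green-only or remain briefly double-positive while red protein persists, and at 24 hours such conversion is still limited. Pouch death will shift the negative pool towards notum, but this matters only if baseline expression differs substantially between them. Even with a twofold regional difference, a rough shift from 50% to 35% pouch would alter the result by only about 10%.

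Dissociation and sorting could also induce stress transcripts in both samples and compress the ratio. To reduce threefold to twofold, handling would have to add as much transcript as the entire unirradiated baseline. That is plausible for heat shock or immediate early genes, but unlikely for a repair gene after light trypsinisation.

Finally, spike-ins added per cell would register any general increase in RNA content in enlarged, arrested cells, whereas library-size normalisation would not. This should be modest beside a threefold induction, and comparing the two normalisations will reveal it.

Both the hinge pool and the pouch and notum pool should therefore return about threefold, a log2 fold change near 1.6, each relative to its own unirradiated control. The ratio of the two responses should be close to one, with no real regional difference for this gene.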